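Slow electrical stimulation of rat brain slices is meant to reveal how readily connections between neurons can weaken. That ability emerges over hours after slicing, and more slowly in old tissue, possibly because of calcium changes. At four hours, old slices look deficient, yet by six they have nearly caught up.

The trouble is a general one. A test with a fixed finishing time cannot tell a subject that is unable from one that is merely late.

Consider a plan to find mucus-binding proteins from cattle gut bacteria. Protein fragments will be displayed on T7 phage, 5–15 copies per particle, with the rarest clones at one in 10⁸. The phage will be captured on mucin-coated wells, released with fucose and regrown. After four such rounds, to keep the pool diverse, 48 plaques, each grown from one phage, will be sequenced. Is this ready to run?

This plan also has a preset finish, which will count stragglers as failures. The rare binder is the old slice, and round four is the fourth hour. The survey would therefore underestimate what the library holds. Unlike a slice, however, a phage pool improves only through further selection.

The pace has to be measured, and the limited evidence puts it at only about 15-fold enrichment per round, despite the multiple copies and sugar release. Weak binding and slower growth are plausible reasons. Four rounds bring the rarest binder to one in 2,000, which 48 plaques will miss about 98% of the time. It needs six or more to reach 10%, so the diversity saved by stopping early goes unseen. Plan eight rounds, keep a sample of each, and look for recurring inserts in the later ones.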